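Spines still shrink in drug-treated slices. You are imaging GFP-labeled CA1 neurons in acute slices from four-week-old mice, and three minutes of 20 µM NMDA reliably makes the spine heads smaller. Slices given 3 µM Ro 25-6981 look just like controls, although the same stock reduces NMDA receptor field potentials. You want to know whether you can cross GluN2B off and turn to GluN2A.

Repeat the experiment with 2 µM conantokin-G, present from 40 minutes before baseline until the last image, alongside vehicle controls. This peptide competes for GluN2B's glutamate site. Ro 25-6981 instead binds the amino-terminal domain and reduces ion flow, which shrinkage does not need. Agonist still binds and signals through the GluN2B tail, so raising the dose will not help, even with half the current gone.

If GluN2B is required, expect the peptide to remove most of the volume loss. Its selectivity is only partly established, so confirm genetically where possible.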